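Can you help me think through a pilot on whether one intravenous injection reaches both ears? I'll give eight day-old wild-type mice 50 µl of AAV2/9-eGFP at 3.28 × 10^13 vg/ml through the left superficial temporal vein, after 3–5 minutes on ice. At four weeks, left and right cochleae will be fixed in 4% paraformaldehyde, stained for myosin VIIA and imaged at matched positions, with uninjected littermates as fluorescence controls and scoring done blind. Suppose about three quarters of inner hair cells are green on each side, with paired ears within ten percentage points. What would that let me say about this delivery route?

I picture an inner hair cell in a day-old pup. It cools for a few minutes, which newborn mice tolerate well, and then rewarms as about 1.6 × 10^12 vector genomes enter the circulation. The 50 µl is a sizeable but customary load for this vein. Nothing punctures the cochlea or forces fluid into it. Because the vector passes through the heart first, a cell on the right gets much the same exposure as one on the left, while the blood-labyrinth barrier is still immature.

Over the following days, the cell takes up vector and begins making eGFP. It no longer divides, so it retains the episomes through hearing onset and until fixation. Could that burden kill it, leaving me counting survivors? To turn even half the original cells into three quarters of those remaining, a third of the row would have to die, all of them untransduced. Toxicity should instead favour losing green cells, and any substantial loss would leave obvious gaps in the myosin VIIA row compared with littermates. With the dose spread through the whole body, I think such damage is unlikely. Subtler dysfunction would not undo the evidence of delivery.

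With intact rows and negative uninjected controls, I could say that one neonatal intravenous injection transduces about three quarters of inner hair cells in both ears, comparably at the sampled positions, with expression present at four weeks. Claiming preserved hearing would need auditory brainstem responses, and older animals or other cell types would need their own measurements.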